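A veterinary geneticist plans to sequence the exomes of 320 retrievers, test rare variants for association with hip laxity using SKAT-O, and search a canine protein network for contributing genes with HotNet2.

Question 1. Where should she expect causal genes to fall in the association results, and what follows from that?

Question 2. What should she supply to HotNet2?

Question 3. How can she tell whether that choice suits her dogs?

Answer 1. Causal genes often rank high yet miss significance in small cohorts. In simulated human exomes, strict input cutoffs lose sensitivity, while heating 50–100 genes yields mostly false reports.

Answer 2. She should start with −log p heat for genes below a false discovery rate of 0.5, taking at least the top 20, and zero elsewhere.

Answer 3. Canine data need checking. She should run the top 20, 50 and 100 under one edge-threshold rule, then repeatedly move scores beyond rank 20 to random genes of similar degree. She should extend the list only if the originals are reported clearly more often.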